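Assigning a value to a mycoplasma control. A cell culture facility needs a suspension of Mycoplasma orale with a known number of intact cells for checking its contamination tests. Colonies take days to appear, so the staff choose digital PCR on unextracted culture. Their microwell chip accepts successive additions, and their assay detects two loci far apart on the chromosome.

A fragile organism should enter the wells before it meets PCR reagents. Mycoplasmas lack a cell wall, and any that rupture in a premix release DNA that disperses, lowering the cell count. Haste limits this contact without removing it.

Partly fill the wells with cells in a PCR-compatible medium, at about 0.1 per well. Add concentrated mix to reach 1x, then seal at once with oil. Rupture now leaves both loci together. This reasoning comes from gonococci, so check it for mycoplasmas by comparing both loading orders with colony counts.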